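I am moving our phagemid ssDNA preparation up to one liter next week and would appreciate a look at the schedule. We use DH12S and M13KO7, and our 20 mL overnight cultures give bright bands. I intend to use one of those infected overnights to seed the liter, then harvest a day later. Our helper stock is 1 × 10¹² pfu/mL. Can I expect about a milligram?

A milligram is realistic, but that schedule could give you none. Production in your system is tied to how many cells receive helper initially, and an infected overnight may regrow after dilution without releasing useful amounts of ssDNA.

Use an uninfected starter to seed five 2 L baffled flasks, each holding 200 mL of selective 2xYT. Shake at 37 °C until OD600 is about 0.6. Resist infecting at 0.05–0.1, which cuts recovery several-fold.

Each flask will contain about 0.6 × 8 × 10⁸ × 200 cells, or nearly 10¹¹. Three pfu per cell therefore takes about 0.3 mL of your stock, and exceeding five gains nothing. Stop the shaker for 30 minutes after adding it, restart for 90 minutes, then add kanamycin to 75 µg/mL and leave the flasks shaking until morning. A good one can provide upward of 300 µg.

Reports from other groups are inconsistent, so try both schedules in miniature this week. Digest particles from equal volumes with proteinase K and SDS, and compare the phagemid bands.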